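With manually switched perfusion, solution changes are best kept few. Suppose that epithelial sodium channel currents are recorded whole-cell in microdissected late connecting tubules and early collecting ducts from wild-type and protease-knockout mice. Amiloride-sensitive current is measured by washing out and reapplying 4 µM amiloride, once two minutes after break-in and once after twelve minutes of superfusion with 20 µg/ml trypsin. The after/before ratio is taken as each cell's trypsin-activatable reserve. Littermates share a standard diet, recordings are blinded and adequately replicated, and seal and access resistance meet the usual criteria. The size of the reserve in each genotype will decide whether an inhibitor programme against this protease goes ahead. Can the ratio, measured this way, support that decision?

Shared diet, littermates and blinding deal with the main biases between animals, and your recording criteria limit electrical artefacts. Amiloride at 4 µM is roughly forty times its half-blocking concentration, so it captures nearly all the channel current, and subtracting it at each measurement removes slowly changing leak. What your design never observes is whether the response is still at its height after twelve minutes. A broad protease keeps cutting once it has activated a channel, so a longer exposure need not bring you to a plateau.

Principles alone would not tell you the shape of that curve. Limited experimental evidence from these tubules suggests that your trypsin dose tends to give a maximum at about three to five minutes, followed by a decline for which degradation is the suspected cause. Untreated currents in this segment also tend to rise slowly. You could therefore lose much of a real knockout reserve while counting drift as reserve in the wild type, and I would not base the programme on this ratio.

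Accept the extra manual switching and cycle amiloride about every two minutes, continuing past five minutes of trypsin so that you can see the rise and fall on your own rig. Normalize each cell to the cycle one minute before trypsin, and take the main reading at three minutes after the switch. Give separate cells of each genotype a mock exchange on that schedule, subtract their mean normalized value, and use the remaining increase to make your decision.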